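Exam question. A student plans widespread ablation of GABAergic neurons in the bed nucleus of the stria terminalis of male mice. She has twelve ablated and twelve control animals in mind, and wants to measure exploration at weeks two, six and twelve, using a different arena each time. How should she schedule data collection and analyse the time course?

Model answer. The design follows a permanent loss of inhibition over months. Circuits in that condition can gradually become epileptic, so early and late sessions may measure different things.

Here, seizures and postictal inactivity could increasingly depress exploration, imitating a progressive rise in anxiety. Deaths could also leave an unrepresentative final group.

This ablation can cause epilepsy within one to two months, probably by freeing the posterior basolateral amygdala from inhibition, and each new arena may provoke an attack. She should therefore implant both groups before testing begins, and schedule synchronized video-EEG for several home-cage days, the transfer and the test at every time point. Week two is included because early testing is not known to be seizure-free. She should report seizures and deaths at each stage, and fit the time course with and without ictal and postictal periods, using EEG recovery to end each exclusion.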